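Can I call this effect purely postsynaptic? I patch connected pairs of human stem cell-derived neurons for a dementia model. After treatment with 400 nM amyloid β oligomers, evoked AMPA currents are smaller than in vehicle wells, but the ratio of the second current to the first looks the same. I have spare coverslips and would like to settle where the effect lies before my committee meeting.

Use those coverslips for pHluorin imaging before assigning a site. Express a vesicle-targeted reporter, stimulate treated and vehicle cultures identically, and compare evoked fluorescence rises, normalized to the total signal in ammonium chloride. This measures release without relying on AMPA receptors.

Your ratio does rely on them, so its stability cannot clear the terminals. Doses like yours can reduce release, whereas low doses can increase it.

For supporting evidence, block desensitization in both groups with 100 µM cyclothiazide for at least 10 minutes, using equal solvent and timing. Collect pairs at 25 and 50 ms, add oligomers or vehicle with the drug still present, and repeat half an hour later. Compare changes in mean second amplitude over mean first amplitude. A higher ratio with a smaller first current points to less release. Run time-matched coverslips without cyclothiazide, since it has effects of its own, and let imaging outweigh the recordings.

The idea that resting desensitization hides increased release remains unreplicated, and cyclothiazide's effect on the ratio varies between labs. Check what holds in human neurons.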